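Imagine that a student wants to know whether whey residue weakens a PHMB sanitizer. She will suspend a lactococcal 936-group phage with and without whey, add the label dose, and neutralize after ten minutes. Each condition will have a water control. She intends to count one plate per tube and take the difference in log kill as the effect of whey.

**1. Why might that difference mislead her?**

With PHMB, titers of these phages can go up and down between sampling times and dilutions. A gap between two single plates could reflect that irregularity and be wrongly credited to whey.

**2. What should she add to the design?**

She should sample both conditions at 2, 10, 20 and 30 minutes, plate consecutive tenfold dilutions past the first expected blank, and work out each plate's titer separately. She should also put equal phage doses into neutralized sanitizer and water. Clearly fewer plaques from the neutralized sanitizer call for better neutralization and a repeat.

**3. Suppose neutralization passes, but the whey-free titer climbs at 20 minutes, far beyond the control's scatter. What can she report?**

That condition supports no log reduction, so she has nothing to subtract to get a whey effect. She can give a log reduction in plaque-forming units for the whey condition if its titers are consistent. For the whey-free condition, she should report the highest well-supported titer at or after ten minutes as minimum survival.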